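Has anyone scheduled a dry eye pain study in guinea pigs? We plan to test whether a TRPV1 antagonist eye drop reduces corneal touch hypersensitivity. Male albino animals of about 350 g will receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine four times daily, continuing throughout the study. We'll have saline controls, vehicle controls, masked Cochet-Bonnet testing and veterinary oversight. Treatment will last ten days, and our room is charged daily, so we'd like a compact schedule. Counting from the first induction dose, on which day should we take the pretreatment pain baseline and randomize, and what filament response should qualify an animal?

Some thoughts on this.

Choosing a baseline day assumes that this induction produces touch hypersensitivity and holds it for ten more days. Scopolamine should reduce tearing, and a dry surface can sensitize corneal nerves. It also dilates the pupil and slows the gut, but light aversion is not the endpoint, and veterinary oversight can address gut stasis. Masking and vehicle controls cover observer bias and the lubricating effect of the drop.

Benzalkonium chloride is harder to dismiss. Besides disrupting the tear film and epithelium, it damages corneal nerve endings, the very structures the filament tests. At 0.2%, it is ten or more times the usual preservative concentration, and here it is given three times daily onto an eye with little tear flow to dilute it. An early baseline could therefore catch an injured, numb cornea. But must numbness last as long as dosing does? Injured nerves can also become hyperexcitable, and the dose alone cannot tell me which effect wins or when.

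The course had to be measured experimentally. Around day 10, corneas have epithelial defects, edema and sometimes ulcers, and barely respond to touch. By day 21, with dosing unchanged, the edema and ulcers have mostly resolved and the cornea is hypersensitive. The evidence is thin and the crossover is unmapped, so I would not shave days off to save room charges.

I would take the baseline on day 21. Start the filament at 60 mm and shorten it in 5 mm steps until two of three touches cause a blink. Longer means more sensitive, and an animal should qualify by blinking at a clearly longer length than concurrent saline controls, typically around 50 mm against 25 to 30 mm. Edema and ulcers should have largely resolved, with staining and low tear production persisting. Animals that fall short need a welfare review and a later retest.

Agree humane endpoints for worsening ulcers beforehand, and do not read numbness at day 10 as failure. Randomize qualifying animals on day 21 and treat on days 22 through 31, continuing both inducing agents.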